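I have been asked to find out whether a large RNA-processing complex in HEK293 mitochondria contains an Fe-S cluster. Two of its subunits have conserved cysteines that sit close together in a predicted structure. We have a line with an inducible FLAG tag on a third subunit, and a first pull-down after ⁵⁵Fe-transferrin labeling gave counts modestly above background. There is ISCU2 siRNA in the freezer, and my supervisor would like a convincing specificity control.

My instinct is to use that siRNA, but what else would it change? Cells short of ISCU2 act iron-starved, import more, and load their mitochondria with it. That iron probably aggregates and comes down with the beads. My counts could rise even as a real cluster disappears.

I need to remove the binding site while leaving iron regulation alone, so I will deplete the two cysteine-bearing subunits, plus any other candidate ligands. I will transfect on days zero and three, label from day three, induce the bait on day four, and harvest on day six. An unrelated mitochondrial FLAG protein will supply my background.

First I will check that lysate ⁵⁵Fe per milligram is similar across conditions, since the comparison depends on it. Then I will divide bead counts by input protein and look for a fall toward background. I must blot for bait and partners in case the complex has fallen apart. A fall would support specific iron binding without establishing cluster type.

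Labs differ on the ISCU2 effect, so I will pilot that knockdown too, counting lysate and control beads.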